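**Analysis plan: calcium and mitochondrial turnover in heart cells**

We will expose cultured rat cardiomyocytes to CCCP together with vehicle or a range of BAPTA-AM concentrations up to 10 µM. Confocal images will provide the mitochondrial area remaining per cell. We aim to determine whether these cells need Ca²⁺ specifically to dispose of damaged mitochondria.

Mitophagy depends on general autophagy, so inhibiting either can leave mitochondria behind. In Parkin-overexpressing RPE1 cells, 10 µM BAPTA-AM markedly suppresses general flux, while 5 µM has no detectable effect on it. Cardiomyocytes need their own check. We will first blot lipidated LC3 at each dose and in vehicle, with and without CCCP and 200 nM bafilomycin A1 in every combination. Only doses matching a clear bafilomycin-induced rise in vehicle will enter the clearance analysis. Since off-target inhibition remains possible, we will claim Ca²⁺ dependence only with support from a flux-controlled uniporter knockdown.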